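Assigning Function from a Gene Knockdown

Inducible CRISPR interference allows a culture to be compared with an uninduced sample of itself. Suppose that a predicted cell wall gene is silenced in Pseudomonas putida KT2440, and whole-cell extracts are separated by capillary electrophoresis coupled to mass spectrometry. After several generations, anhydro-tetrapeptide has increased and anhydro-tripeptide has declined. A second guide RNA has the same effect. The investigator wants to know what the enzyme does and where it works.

A quick assignment of "cytoplasmic L,D-carboxypeptidase" could get both the reaction and the compartment wrong. Anhydromuropeptides are cut from the wall and inherit its composition. Because periplasmic L,D-transpeptidases create tripeptide stems there, silencing one can shift the fragments toward tetrapeptide while cytoplasmic trimming continues normally. A second guide confirms only that the right gene was silenced.

Begin by measuring UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide with and without induction. When recycled stems go untrimmed, the ligase Mpl attaches them to UDP-MurNAc. Carboxypeptidase depletion should therefore raise the tetrapeptide precursor and lower the pentapeptide precursor. Transpeptidase depletion should leave the former undetectable.

Next, isolate sacculi, digest them with muramidase and profile the products. Fewer 3-3 cross-links, tripeptide stems and glycine-exchanged stems indicate a transpeptidase, as does weaker side-wall labeling with fluorescent D-amino acids. Carboxypeptidase loss should preserve labeling and may increase 3-3 links while reducing total cross-linking. Calculate that total from molar percentages as dimers + 2 × trimers + 3 × tetramers.

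Then repeat the knockdown in a strain lacking the importer AmpG, analyzing cells and medium. Fragments no longer reach the cytoplasm, so depleting an enzyme there should cease to affect anhydro-tetrapeptide. The tetrapeptide precursor should also drop below the pentapeptide precursor. A surviving anhydromuropeptide difference suggests action before import.

Finally, check location by signal-peptide prediction and an intact, functional fluorescent fusion. Assay purified protein beside a known carboxypeptidase, which should shorten disaccharide-tetrapeptide to tripeptide and spare pentapeptide.

These expectations rest on limited deletion evidence from another species and give directions only. Partial silencing, redundant transpeptidases, periplasmic carboxypeptidases or an Mpl that rejects tetrapeptides could blur them, so look for agreement among the tests. Until then, report an altered balance of turnover products, with reaction and compartment unresolved.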